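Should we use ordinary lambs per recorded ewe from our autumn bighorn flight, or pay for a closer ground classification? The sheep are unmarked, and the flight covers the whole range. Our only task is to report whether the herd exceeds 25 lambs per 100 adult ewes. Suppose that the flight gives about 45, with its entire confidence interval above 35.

Best answer: Your denominator is sorted by appearance, so similar animals can swell it and drag the ratio down. From the air, some yearlings of both sexes probably get called ewes. In a projection that applied the ratio only to breeders, this would understate recruitment.

Consider the direction, however. Taking those yearlings back out could only raise your figure, and it would already be clear of the threshold. The error may well be present, but it cannot turn your yes into a no.

On that result, use the flight's ordinary ratio, report that the herd exceeds the minimum, and save the cost of the ground count.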